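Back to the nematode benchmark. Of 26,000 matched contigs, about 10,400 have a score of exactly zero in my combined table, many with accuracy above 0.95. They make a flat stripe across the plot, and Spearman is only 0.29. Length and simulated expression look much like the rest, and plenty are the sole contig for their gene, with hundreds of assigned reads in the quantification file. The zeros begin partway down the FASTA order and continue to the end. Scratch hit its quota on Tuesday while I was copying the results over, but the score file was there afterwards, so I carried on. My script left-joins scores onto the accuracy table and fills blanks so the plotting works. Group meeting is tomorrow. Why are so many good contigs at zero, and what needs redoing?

Almost certainly, the score file was truncated when scratch hit its quota, and your script turned the missing scores into zeros. An interrupted copy can leave a normal-looking partial file, and real scoring failures wouldn't begin partway down the FASTA and run to the end. The Spearman of 0.29 is therefore meaningless for now.

Run wc -l and tail on the score file. I'd expect about 15,600 of your matched contigs to be present, with the file ending just where the zeros start, perhaps in mid-line. Then grep for a few of the zero-scoring IDs. If they are there with proper scores, the combined table is stale or the IDs aren't matching, and only the join needs fixing.

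Otherwise, free some space and look for the original output. If it is complete, copy it again with rsync and compare checksums. If it is gone or also short, start the scoring again now with the same settings, reusing the alignments if the program allows it and they pass samtools quickcheck. Score the whole assembly, because running only the missing contigs changes how reads are assigned. Check everything else you copied on Tuesday too.

Remove the fill step and make the script stop if any expected contig lacks a score. Then rebuild the combined table, plot and correlation, along with any thresholds or summaries derived from them. The assembly and simulation don't need repeating if their files are intact.

If the scores won't be ready by tomorrow, show only the contigs with real scores, dropping the file's last line in case it was cut and keeping any genuine zeros. Label the plot as preliminary and covering about 60% of matched contigs, since FASTA order isn't random and the full correlation may differ.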